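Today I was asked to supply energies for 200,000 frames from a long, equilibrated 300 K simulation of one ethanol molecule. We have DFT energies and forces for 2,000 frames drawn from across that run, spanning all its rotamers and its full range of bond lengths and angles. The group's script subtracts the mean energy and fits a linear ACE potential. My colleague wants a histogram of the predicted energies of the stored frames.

Does the energy zero matter here? It would if I sent this body-ordered model into unsampled geometries, where a mean-centered fit can turn a barrier into a dip. For that job I would fix the one-body terms to isolated-atom energies.

But every frame I must score comes from the run that my training set already spans, and the model will generate no new geometries. This is interpolation, for which mean-centering works well. I'll keep the script, check errors on held-out blocks of frames, add the mean back and plot the histogram.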